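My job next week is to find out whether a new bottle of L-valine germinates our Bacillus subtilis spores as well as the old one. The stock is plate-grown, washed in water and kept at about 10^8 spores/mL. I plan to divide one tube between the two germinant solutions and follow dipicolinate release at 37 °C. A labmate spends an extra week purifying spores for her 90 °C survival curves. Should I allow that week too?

What would that week buy me? Cleanup matters for her experiment, because crude plate-grown spores outlast purified ones from the same harvest in dense aqueous suspension at 90–93 °C. If I were borrowing her kill times, I would compare survival curves first.

My readout is dipicolinate release with L-valine, for which washed spores can suffice. Germination rates don't detectably change with purification, and both bottles will be tested on the same tube anyway. I am drawing no conclusion about heat resistance. I will note the washes and run the assay with this stock.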